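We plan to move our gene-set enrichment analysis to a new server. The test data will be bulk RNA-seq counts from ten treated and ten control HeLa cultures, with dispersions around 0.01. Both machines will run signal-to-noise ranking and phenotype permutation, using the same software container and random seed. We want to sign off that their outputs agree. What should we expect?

Your score responds to abundance as well as change, and such mixtures can misidentify what stands out. A lysosomal stress dye does something comparable in tumour spheroids, where more living tissue means more total glow.

At your dispersion, a few heavily counted, changed genes may well make sets look enriched against shuffled labels. For that to mislead you, though, your conclusion must depend on the sets being biologically real. You're asking only whether two machines perform the same calculation, and any false enrichment will appear equally on both.

Expect matching scores and significance values, apart from possible rounding. Run the test as written, compare the tables, and sign off if they agree.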